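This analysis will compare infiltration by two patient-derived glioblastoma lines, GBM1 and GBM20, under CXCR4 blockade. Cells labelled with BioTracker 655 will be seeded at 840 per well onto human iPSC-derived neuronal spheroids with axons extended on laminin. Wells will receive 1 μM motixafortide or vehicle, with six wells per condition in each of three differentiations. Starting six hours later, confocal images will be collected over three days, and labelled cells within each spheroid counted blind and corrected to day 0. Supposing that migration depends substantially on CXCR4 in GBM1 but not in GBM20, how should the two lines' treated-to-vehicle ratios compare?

Let's start with what we count: labelled cells that have travelled along axons into the spheroid, relative to day 0. Dividing treated by vehicle within each line largely cancels differences in baseline motility and labelling, leaving the drug's effect on accumulation.

Could we get fewer cells inside simply because motixafortide kills them? To mimic our predicted result, it would have to remove a substantial share of GBM1 while sparing GBM20. CXCR4 can support survival, so that is possible. However, 1 μM is a reasonable blocking concentration for this potent antagonist, and nothing here suggests extensive killing at that dose. General toxicity, including damage to the shared neuronal substrate, would tend to lower both ratios. We can check the same images for fragmented cells, intact axons and cells remaining outside the spheroid, but killing is unlikely to drive the comparison.

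We should also consider that day 0 falls six hours after seeding. If the drug has already slowed entry, our correction removes some of its effect. To erase the difference, though, much of the infiltration would have to occur in those first hours, whereas cells crawling along axons should keep arriving over days.

So we expect GBM1's treated-to-vehicle ratio to fall clearly below 1, while GBM20's stays near 1. The gap should emerge as vehicle-treated GBM1 cells accumulate, although CXCR4-independent movement will probably keep that line's ratio above zero. We would compare the two ratios directly across the three differentiations, as a line-by-treatment interaction.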